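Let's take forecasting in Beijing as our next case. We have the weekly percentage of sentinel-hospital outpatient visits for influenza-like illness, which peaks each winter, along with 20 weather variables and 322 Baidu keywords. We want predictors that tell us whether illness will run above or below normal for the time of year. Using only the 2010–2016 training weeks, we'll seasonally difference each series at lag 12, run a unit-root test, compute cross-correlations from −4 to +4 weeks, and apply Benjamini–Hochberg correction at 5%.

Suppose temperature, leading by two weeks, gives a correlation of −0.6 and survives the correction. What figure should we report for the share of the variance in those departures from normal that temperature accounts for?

We could square −0.6 and get 36%, but first let's ask what we correlated. Our data are weekly, so a year is about 52 steps. Differencing at lag 12 removes an annual cycle from monthly data, whereas here it compares each week with one almost a season earlier.

Picture someone walking into a clinic in January. They have been breathing cold, dry air and sharing closed rooms, and we compare their week with one in October. Temperature has fallen and illness has risen, even in a perfectly ordinary winter. In April, both changes reverse. We are still measuring the passage of the seasons, when we wanted to know whether this January is unusual.

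How much seasonality survives? Differencing an annual sine wave at 12 weeks multiplies its amplitude by 2 sin(π × 12/52), or about 1.3. We have actually enlarged the cycle. Beijing's temperature swings by roughly 30 °C through the year, against weekly anomalies of a few degrees, so that cycle dominates the differenced temperature. With illness peaking each winter, it could easily supply the whole −0.6, and the two-week lead may just be the offset between two seasonal curves.

Our checks won't catch this. A bounded annual oscillation can pass an ordinary unit-root test as stationary, and Benjamini–Hochberg cannot tell us that a correlation comes from the calendar.

So we should report no figure for that share from this analysis. The 36% describes shared variance in 12-week changes, probably mostly seasonal, and the share for departures from normal is likely much smaller and could be near zero. We should subtract a week-of-year or harmonic baseline, fitted to the training years, from each series, or difference at lag 52. Then we redo the screening with allowance for autocorrelation and measure how much temperature improves held-out forecasts over season and recent illness alone.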